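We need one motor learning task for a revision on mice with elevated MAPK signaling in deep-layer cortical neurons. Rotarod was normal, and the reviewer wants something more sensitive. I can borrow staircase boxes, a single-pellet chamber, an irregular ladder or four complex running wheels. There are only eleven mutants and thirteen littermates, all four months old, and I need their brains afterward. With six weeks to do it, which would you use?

I'd use single-pellet reaching. It depends heavily on motor cortex and corticospinal output, gives a learning curve, and can reveal abnormal movements even when success rates are normal.

Check your driver before restricting food. Rbp4-Cre also recombines in liver, and crossed to activated MEK1 it gives mice with enlarged livers that can die on ordinary restriction. If yours is an Rbp4-Cre cross, remove chow for only 2 to 4 hours before one daily 5-minute session in both genotypes. Pilot two hours first, confirm that controls improve, and weigh the livers at collection.

Otherwise, spend week one on handling and gradual restriction to about 90% of starting weight, then shape for three to five days and train for ten, with 30 trials or 20 minutes daily. With one chamber, run two staggered cohorts of twelve, balanced for genotype and sex, which leaves week six for perfusions. On either schedule, check condition as well as weight daily, and offer the pellets in the home cage for a week beforehand.

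Film everything, score blind, and make first-attempt success your primary measure, analyzed with a mixed model. Set exclusion rules now, since a few mice won't reach and your numbers will only detect fairly large effects. Perfuse at a fixed interval after the last session, because training itself can alter ERK activity.

The staircase is better if you can't spare about four hours a day, since boxes run in parallel. If restriction is poorly tolerated, switch to the irregular ladder, though it says more about skilled stepping than learning. I'd skip the wheels, as four would bottleneck 24 mice.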